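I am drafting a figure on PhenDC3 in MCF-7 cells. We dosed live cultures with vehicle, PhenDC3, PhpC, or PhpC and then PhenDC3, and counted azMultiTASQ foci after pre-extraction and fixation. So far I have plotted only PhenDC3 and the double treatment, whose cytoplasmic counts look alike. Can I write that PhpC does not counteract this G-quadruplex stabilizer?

Comparing those two bars is customary, but it overlooks that PhpC alone can multiply cytoplasmic foci severalfold in this protocol. Similar totals could hide a much smaller PhenDC3 response. That rise is not widely established, so inspect your PhpC-only cells first.

Within each replicate, divide the double-treatment mean by the PhpC mean, and the PhenDC3 mean by the vehicle mean. Compare the logged ratios, paired by replicate. Conclude suppression if PhenDC3 clearly raises counts and both its fold increase and its absolute increase are smaller on the PhpC background, provided that counting has not saturated.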